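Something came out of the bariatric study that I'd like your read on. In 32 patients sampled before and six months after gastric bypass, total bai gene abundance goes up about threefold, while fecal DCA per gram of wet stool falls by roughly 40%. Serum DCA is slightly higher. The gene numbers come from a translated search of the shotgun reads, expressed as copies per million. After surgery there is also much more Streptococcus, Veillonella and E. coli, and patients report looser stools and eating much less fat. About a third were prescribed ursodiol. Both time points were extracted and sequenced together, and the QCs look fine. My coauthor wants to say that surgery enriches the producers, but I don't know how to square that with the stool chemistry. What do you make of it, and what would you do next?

I wouldn't claim enrichment yet. My first suspicion is that the translated search is counting homologs from the organisms that expanded. E. coli carries relatives of several bai genes, including fadH, caiB and hdhA, which can inflate a summed total.

1. Break the increase down by gene. Real enrichment should raise baiE, ideally with baiG or baiI, though some producers lack those. A rise confined to baiA, baiB, baiCD, baiF and baiH suggests homologs even if all five agree, since all belong to large enzyme families. Rerun with homologs as decoys and about 80% identity, using diverse references that include uncultured Oscillospiraceae so you don't lose real producers. See whether the signal survives or simply tracks E. coli. These markers aren't validated after bypass, so check them against your chemistry.
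2. If it survives, measure baiE per gram by qPCR, with total 16S and primers covering your variants. Copies per million can rise because other bacteria declined.
3. Express DCA per gram of dry stool. Water alone could explain the fall, since going from 25% to 15% solids gives exactly 40%. Also compare DCA with cholic acid, because lower fat intake may reduce substrate delivery, whereas accumulating cholic acid suggests poorer conversion.
4. Repeat the paired analysis without the ursodiol users, since the drug changes the bile acid pool and is converted to LCA.

Slightly higher serum DCA is compatible with all this, as it also reflects absorption and hepatic clearance, and serum bile acids commonly rise after bypass.

If baiE rises with the rest of the operon, you can report relative enrichment, and qPCR will show whether it is absolute. Neither would establish greater DCA production, which needs a labeled cholate conversion assay.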